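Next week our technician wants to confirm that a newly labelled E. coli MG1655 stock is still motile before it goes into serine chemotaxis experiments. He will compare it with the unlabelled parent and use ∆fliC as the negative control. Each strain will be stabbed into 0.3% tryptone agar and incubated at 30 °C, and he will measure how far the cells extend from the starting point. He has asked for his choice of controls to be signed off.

There is one related use of ∆fliC that I would not approve. When these cells are loaded in liquid around an agarose plug in a shallow chamber, they are absent from the region bordering the plug 20 minutes later. Treating them as an evenly spread baseline then overstates accumulation, so that assay needs swimming controls, such as wild type with a buffer plug and ∆tsr with a serine plug.

In this plan, however, the cells are stabbed directly into the agar. They start at the point from which distance is measured and never have to reach a gel edge through liquid. Whatever produces the gap in chambers, it has no bearing on this comparison. He needs to see how large a patch forms by growth without swimming, and ∆fliC shows exactly that.

The ordinary procedure applies.

1. Pour equal volumes of the soft agar from one batch, and let the plates set on a level surface for the same time, since moisture affects spreading.

2. Grow the labelled stock, its parent and ∆fliC in the same background to similar densities.

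3. Stab equal inocula at well-separated positions, with all three strains on each replicate plate. Stop short of the plastic so that cells do not spread underneath the agar.

4. Incubate the plates lid up at 30 °C, protected from drying. Read them when the parent has formed a broad halo but before neighbouring halos meet.

5. Measure two perpendicular diameters for each strain and average them.

6. Compare the strains within each plate. Expect ∆fliC to remain close to the stab. A halo extending well beyond it shows that the labelled stock swims, and the parent shows how much spreading is normal.

The controls are approved, and he should run the plates with ∆fliC as the negative control.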